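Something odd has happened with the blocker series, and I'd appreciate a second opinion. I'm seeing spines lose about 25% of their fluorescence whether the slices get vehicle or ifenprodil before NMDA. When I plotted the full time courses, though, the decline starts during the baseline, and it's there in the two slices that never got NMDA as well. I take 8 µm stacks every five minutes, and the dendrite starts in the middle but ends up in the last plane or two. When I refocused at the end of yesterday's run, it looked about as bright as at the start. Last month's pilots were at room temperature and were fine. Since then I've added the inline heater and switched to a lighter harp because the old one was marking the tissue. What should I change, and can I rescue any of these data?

This looks like focus drift. The dendrite is moving out of your stack and taking part of the spine signal with it. Recovery on refocusing argues against bleaching or damage, and the untreated slices show that the decline doesn't need NMDA.

Both of your changes could contribute. My first suspect is the heater, since the chamber and objective keep expanding as they warm. Run heated solution with the objective immersed for 45 to 60 minutes before imaging, and leave it running between slices. The lighter harp may also let the slice lift or creep. Try an intermediate weight, or the old harp with its strings clear of your imaging region, keep the flow and bath level steady, and allow 15 to 20 minutes for settling.

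To separate them, image beads stuck to a coverslip with your usual heating and flow. If they drift, it's the rig, and repeating with the heater off will confirm whether it's thermal. If they hold still, the slice is moving.

Either way, extend the stacks to 15 to 20 µm and recenter on a landmark before each one, or use automatic drift correction. Before restarting the series, get an untreated slice to stay within about 5% for the full duration. Room temperature with the old harp is your fallback, provided you run every group that way.

Some data may be recoverable. Align the stacks in z and keep only time points where the whole spine is captured, with a plane or two to spare on either side, applying that rule blind to treatment. Remeasure over matched planes and normalize to the adjacent shaft. If this flattens the baselines and both untreated slices, the retained measurements are probably usable. Normalization can't restore signal outside the stack, though, so you'll probably lose the late time points and need to repeat the comparison. These runs don't yet tell you whether ifenprodil protects.

If the aim is to test GluN2B, include the glutamate-site competitor conantokin-G in the repeat, at 2 µM for 40 minutes before imaging and throughout. Agonist binding to GluN2B can drive shrinkage without ion flux, so an allosteric inhibitor like ifenprodil may spare it even when GluN2B is required.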